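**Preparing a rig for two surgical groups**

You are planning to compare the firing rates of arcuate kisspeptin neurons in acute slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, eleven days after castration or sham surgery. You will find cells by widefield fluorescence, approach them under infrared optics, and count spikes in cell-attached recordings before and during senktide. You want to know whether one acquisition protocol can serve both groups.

**Assessment**

One protocol can serve both. Gonadectomy complicates acquisition in this cross when fluorescence is the quantity being measured. The neurons are severalfold brighter at rest after the operation, and their stronger senktide responses may saturate a camera set up for intact tissue. Calcium imaging comparisons therefore need a pilot and, if no single setting suits both groups, illumination adjusted for each slice.

Here the data come through the pipette. Fluorescence only tells you which cell to approach, and its intensity never enters the calculation of firing rate. A bright cell and a dim cell that each fire 120 spikes in a minute both have a rate of 2 Hz. Whatever produces the extra brightness, matching image baselines would do nothing for this measurement.

**Procedure**

1. Load your normal cell-attached protocol, with the same amplifier gain, filter and sampling rate for castrated and sham animals.
2. Keep the bath solution, temperature, flow rate and slice recovery time consistent across groups.
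3. Locate a fluorescent arcuate neuron with a brief exposure, then close the shutter and switch to infrared optics.
4. Form the seal in your usual way and let the recording stabilize. Apply the same standards for seal stability and spike visibility to every cell.
5. Record a baseline of fixed length, then apply senktide at the same concentration and for the same time in each slice.
6. Detect spikes by the same rule throughout. Divide the count in each period by its duration in seconds to obtain the rate in hertz.
7. Compare baseline rates and drug-induced changes, accounting for cells that come from the same mouse.

**Action**

If castrated slices look brighter while you search for cells, treat that as the expected appearance of the tissue. Continue with the same acquisition settings for both groups.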